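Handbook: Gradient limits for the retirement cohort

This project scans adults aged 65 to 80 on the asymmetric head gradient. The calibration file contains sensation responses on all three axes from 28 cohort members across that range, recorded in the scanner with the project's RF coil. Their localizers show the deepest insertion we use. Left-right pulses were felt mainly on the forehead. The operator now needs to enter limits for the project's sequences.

1. Accept the calibration group. Older volunteers inflate left-right limits when the results are applied to younger people, but this project scans the same ages it calibrated.
2. Accept the positioning. Unnoticed footward placement also raises facial thresholds, but the localizers exclude it.
3. Fit each axis by ordinary logistic regression, retaining nonresponders because dropping them biases thresholds downward.
4. Enter limits with our standard margin below the median, since half of people feel the median amplitude. Label them with the cohort's ages, because that is the population they cover.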